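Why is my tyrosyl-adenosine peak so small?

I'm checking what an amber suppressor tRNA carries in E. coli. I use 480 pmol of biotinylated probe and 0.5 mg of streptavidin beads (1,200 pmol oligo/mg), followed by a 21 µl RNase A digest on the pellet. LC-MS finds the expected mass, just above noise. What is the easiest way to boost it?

The usual instinct is to double the beads, but that could shrink your peak to less than half. Surplus beads seem to hamper product release in tiny digests. You need roughly 1.25 × probe ÷ capacity, and 1.25 × 480 ÷ 1,200 is exactly your present 0.5 mg. Stay there and double the input RNA, expecting a useful but possibly less than twofold gain. Support for this rule is limited, so check half, once and twice that bead mass in triplicate on shared RNA, and keep the smallest that performs near the top.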